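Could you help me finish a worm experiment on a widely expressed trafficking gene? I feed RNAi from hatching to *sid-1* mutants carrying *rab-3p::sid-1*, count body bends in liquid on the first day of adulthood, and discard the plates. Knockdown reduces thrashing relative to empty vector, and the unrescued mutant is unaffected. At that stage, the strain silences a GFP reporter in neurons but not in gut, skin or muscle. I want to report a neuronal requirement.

Go ahead with that conclusion. Tissue assignment with *rab-3* becomes doubtful in lifespan and late-life assays, because its transgenes can start expressing in the intestine at around adult day 5. Your measurements end on day 1, and you have shown that silencing is confined to neurons at that age. Later expression cannot affect counts already taken, so you do not need an aged cohort. Score independent replicates blind, compare the RNAi effect between rescued and unrescued animals, and report that the gene is required in neurons for normal thrashing in young adults.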